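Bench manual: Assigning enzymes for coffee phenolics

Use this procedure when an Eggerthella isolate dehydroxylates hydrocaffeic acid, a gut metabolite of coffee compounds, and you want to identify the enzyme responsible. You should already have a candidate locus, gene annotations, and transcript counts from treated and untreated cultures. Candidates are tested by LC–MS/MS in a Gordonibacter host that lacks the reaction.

A quick test of the structural genes alone could wrongly reject the correct enzyme.

1. Clone every substrate-induced neighbor with the candidate, because labels mislead. The related dopamine enzyme needs five accessory genes, one hypothetical and one with a helicase domain, yet works without its predicted membrane anchor.

2. In a tandem array, add the shared accessory genes at its end, even if uninduced. Another cluster's set may not substitute.

3. Confirm product before deleting genes singly, because the dopamine enzyme's exact requirements may not carry over.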